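A caliper reading of 100 mm³ on a mouse's cheek looks like proof of an established tumor. There may be almost none, because the instrument also grips the muscle in which the tumor sits. Blinding the measurer or averaging several readings leaves that tissue in the result.

A milligram of arginine-rich calf thymus histone, traditionally called H3, looks like a milligram of that protein. It can be mostly related histones that purify alongside it. In each example, an accurate reading of the whole becomes an exaggerated claim about one part.

Exercise.

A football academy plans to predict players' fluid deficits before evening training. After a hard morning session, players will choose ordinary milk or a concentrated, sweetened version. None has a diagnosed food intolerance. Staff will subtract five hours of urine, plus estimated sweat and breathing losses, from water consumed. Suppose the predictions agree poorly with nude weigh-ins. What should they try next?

Solution. The calculated remainder is the whole, and water still in the player is only one part. The counterpart of the muscle or the other histones is water passed in stool, which the calculation silently credits to the body. Predictions will tend to be too optimistic, especially for the concentrated drink, and those players could be given too little fluid. More careful urine collection won't help.

Following hard exercise, concentrated milk can be malabsorbed even without known lactose intolerance, and the resulting stool can wipe out or reverse its apparent advantage. Staff should weigh players before and after each bowel movement, with the bladder already empty, and subtract 75–90% of the difference as water. Predictions should then move closer to the weigh-ins, although those still include fluid waiting in the gut. Do this for both drinks and every player, since one episode of diarrhoea makes a shared correction misleading.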